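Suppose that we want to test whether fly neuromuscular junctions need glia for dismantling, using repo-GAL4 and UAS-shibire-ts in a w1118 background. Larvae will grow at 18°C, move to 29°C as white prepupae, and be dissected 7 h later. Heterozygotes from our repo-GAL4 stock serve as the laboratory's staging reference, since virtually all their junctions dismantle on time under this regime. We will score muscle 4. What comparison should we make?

One might fear that shibire will damage larval glia before dismantling begins, but rearing at 18°C keeps it at its permissive temperature.

The natural comparison, with UAS-only siblings, treats an engineered stock as normal. Any defect that the stock brings would then be credited to the manipulation. Indeed, repo-GAL4 alone can leave half or more of junctions undismantled at this stage, for unknown reasons, and so exaggerate the need for glia.

That error requires a driver that arrests junctions under the conditions of the test. Ours dismantles on time in heterozygotes, at the same age and temperature, so it has no appreciable arrest to contribute.

Compare driver-plus-shibire animals with their UAS-only siblings as usual. Shift them together, score Dlg and HRP staining separately, and report the difference in arrest with an interval that allows for junctions sharing an animal.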